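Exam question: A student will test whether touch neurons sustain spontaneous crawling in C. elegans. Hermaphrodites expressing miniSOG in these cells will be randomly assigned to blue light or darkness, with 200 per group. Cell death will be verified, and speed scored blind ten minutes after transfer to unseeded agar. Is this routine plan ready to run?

Model answer: Both groups are modified, and nothing represents an untouched animal. A control that partly mimics the treatment cancels some of its effect, however large the sample. For example, immune cells in supposedly uniform attractant can still drift outward from a gel, possibly because the gel binds attractant, and subtracting that movement understates their response to a real gradient.

Here, any slowness in the dark carriers would be subtracted from the ablation effect, and the student might declare the neurons irrelevant.

The plan therefore needs revising. Touch-neuron miniSOG can impair crawling without light, by an unknown route. Findings differ between labs, so this strain must be checked. Add background-matched noncarriers, lit and dark, and a mec-4 mutant. Use seeded plates, since the lethargy of touch-insensitive worms is much weaker off food, and leave them undisturbed for 30 minutes before recording for 15. Compare dark carriers with dark noncarriers first. If the carriers are already slow, matching siblings cannot show that the neurons are dispensable.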